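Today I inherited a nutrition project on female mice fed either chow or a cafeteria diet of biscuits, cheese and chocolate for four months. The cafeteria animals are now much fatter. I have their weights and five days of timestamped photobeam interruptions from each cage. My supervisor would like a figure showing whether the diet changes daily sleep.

Ordinarily I would score 40 seconds or more without an interruption as sleep, but that rule can make obese and lean mice look alike when EEG shows the obese ones sleeping longer. Trying 20, 30 or 50 seconds does not rescue it. Nor can I infer sleep from raw counts, because diet can alter one without the other. The evidence comes from high-fat-fed C57BL/6J males, so the error in our females is unknown.

My figure will show locomotor activity per mouse, by light phase and in two-hour bins, with a caption saying that it leaves sleep unresolved.

For sleep, I will ask for EEG/EMG in both groups, provide bedding and nesting material, and check that weight gain continues. Running the beams simultaneously will let me subtract EEG sleep from beam-scored sleep for each mouse and phase. The cafeteria group's mean error minus the chow group's must be small beside the expected diet effect before I trust beams alone. Any adjusted cutoff will need testing in fresh animals.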